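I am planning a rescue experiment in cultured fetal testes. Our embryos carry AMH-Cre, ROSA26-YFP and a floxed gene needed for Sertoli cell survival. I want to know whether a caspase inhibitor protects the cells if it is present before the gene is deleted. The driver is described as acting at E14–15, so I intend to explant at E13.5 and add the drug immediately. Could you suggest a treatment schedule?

Counting back from the published date is usual, but that date shows only that recombination has happened by then. Essentially all Sertoli cells can be YFP-positive by E12.5 and lose the protein a day later, so your pretreatment could follow both events. First stain YFP and the target daily from E11.5, sexed by PCR, through E14.5. Confirm excision by PCR on sorted YFP-positive cells. Start treatment at a stage you have shown to be unrecombined. Labs' findings are mixed and E11.5 is not a guaranteed negative, so check your own embryos.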